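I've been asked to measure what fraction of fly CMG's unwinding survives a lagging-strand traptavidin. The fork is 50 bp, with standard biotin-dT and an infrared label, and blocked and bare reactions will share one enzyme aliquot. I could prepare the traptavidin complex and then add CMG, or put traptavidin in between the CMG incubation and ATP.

Variation in enzyme activity is the obvious concern, but the shared aliquot removes it. What bothers me is that the product depends on more than the ability I'm testing. Assays like that score capable candidates as failures. Some T cells kill tumour cells yet flunk a multiplication screen, possibly because dividing takes additional stimulation.

My hidden hurdle is loading. With the complex made first, I can expect about half the unwinding, probably because CMG loads poorly, and I'd wrongly say half the helicases stall.

So I'll take the second route: two hours of loading at 37°C in 0.1 mM ATPγS, saturating traptavidin, then 2.5 mM ATP with free biotin. I won't substitute streptavidin, which drifts off this attachment in duplex DNA. My first experiment will test traptavidin's retention on the duplex, using free biotin without CMG for the full assay time and temperature.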